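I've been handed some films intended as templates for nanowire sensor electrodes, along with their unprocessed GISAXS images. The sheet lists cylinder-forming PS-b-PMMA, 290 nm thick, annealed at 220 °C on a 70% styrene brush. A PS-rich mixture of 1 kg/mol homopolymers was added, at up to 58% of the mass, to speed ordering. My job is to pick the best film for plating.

I'd normally pick the sharpest pattern, but faster ordering doesn't make cylinders stand up. That brush suits neat copolymer. With so many short chains, probably crowding the substrate, I should expect horizontal cylinders, which let PS and its homopolymer coat the brush. Those wouldn't give pores down to the electrode.

I'll locate the primary peak q* in the least diluted film and follow it upward. If the dominant in-plane peak lands near (√3/2)q*, I'll mark that film horizontal. Nothing goes for plating until a cross section shows continuous vertical domains.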